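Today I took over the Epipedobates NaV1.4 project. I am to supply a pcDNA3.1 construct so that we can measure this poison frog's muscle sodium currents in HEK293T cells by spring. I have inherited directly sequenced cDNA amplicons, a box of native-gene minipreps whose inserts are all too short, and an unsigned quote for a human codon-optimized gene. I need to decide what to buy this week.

I should redesign the gene to be as unlike the native DNA as possible while keeping every amino acid. Those short inserts suggest rearrangement in E. coli, and the quoted optimization targets expression, so it could leave the gene just as unstable. I will choose each codon's most distant synonym, remove new repeats and promoter-like motifs, check the translation and order with automatic optimization off. The evidence is slim and gives no safe identity threshold, so I will regrow the plasmid and sequence all of it before anyone transfects.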